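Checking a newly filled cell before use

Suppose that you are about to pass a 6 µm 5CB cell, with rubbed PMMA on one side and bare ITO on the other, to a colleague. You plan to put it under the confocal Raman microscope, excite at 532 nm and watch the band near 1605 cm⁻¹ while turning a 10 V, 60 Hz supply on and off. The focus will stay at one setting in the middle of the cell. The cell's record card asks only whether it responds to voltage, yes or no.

Raw intensity is sufficient for this check. It becomes misleading when off/on ratios are compared between depths, because switching such a cell also changes how much signal is collected, and by different amounts at different depths. That work requires every spectrum to be divided by 5CB's 625 cm⁻¹ band. The card, however, asks for neither a depth comparison nor an amount of reorientation. A change in molecular direction and a change in collection caused by switching both show that the cell responds.

1. Connect the leads with the supply off, and secure them. A wire that tugs on the cell could change the signal without any switching.

2. Set the polarisation along the rubbing direction. The 1605 cm⁻¹ band is then strong at rest, so a fall is easy to see.

3. Focus in the middle of the liquid crystal, within the area where the electrodes overlap. Material outside that area does not receive the full field.

4. Record several spectra with the field off, keeping the laser power and exposure fixed. Their scatter shows how large a change must be to count.

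5. Apply 10 V at 60 Hz, let the signal settle and record again without touching the stage. The voltage should be the only setting that differs.

6. Turn the field off and repeat the cycle a few times. A signal that falls and recovers in step with the supply distinguishes a response from drift.

7. If nothing changes, inspect the contacts and confirm that the voltage reaches the electrodes, then try again. A loose lead can make a good cell look dead.

When the raw band falls and recovers reproducibly by well more than its scatter, write "yes" on the card and hand the cell over.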